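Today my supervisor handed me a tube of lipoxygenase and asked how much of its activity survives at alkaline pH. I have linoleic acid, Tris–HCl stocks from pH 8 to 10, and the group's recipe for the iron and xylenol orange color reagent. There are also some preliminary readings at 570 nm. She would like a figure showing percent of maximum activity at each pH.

Most people would start by dividing every absorbance by the largest, expecting the calibration to cancel. That works only if all conditions share a slope, and I can't assume mine do. Even with 440 mM perchloric acid in the reagent, the response can climb about twofold from pH 8 to pH 10 in Tris. My enzyme could lose half its activity and still give me a flat, reproducible profile.

What I really need is a hydroperoxide dilution series, including a blank, for every pH on the figure. I'll make them from my reaction stocks at the same Tris concentration. Standards, timed samples and enzyme-free controls will all get identical treatment: 30 µL plus 150 µL of fresh reagent, then 15 minutes at room temperature before reading.

For each pH, I'll fit the linear range, subtract the control from my samples and divide by that slope. Rates come next, and percentages last.

The evidence behind the twofold figure is thin and concerns cumene hydroperoxide, so I'll also see whether known linoleic hydroperoxide reads true at each pH.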